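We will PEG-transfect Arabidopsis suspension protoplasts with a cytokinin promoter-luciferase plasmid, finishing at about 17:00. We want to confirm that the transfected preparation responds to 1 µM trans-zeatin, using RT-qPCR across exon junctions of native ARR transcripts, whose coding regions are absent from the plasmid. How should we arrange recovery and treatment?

Plasmid carryover is the obvious worry with qPCR, but your primers have no target on it.

Leaving an inducible construct waiting also raises a question, since even faint unprompted activity can build a large background. For light measurements, a night's accumulated luciferase probably masks new synthesis, so one adds luciferin at 6 hours and hormone an hour later. That problem requires luciferase to be the thing measured, however. You are measuring endogenous RNA, which remains inducible in these cells after 16 hours.

Give them the ordinary overnight rest at about 25°C. At 09:00, split them between hormone and mock, then harvest and run your qPCR as usual.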